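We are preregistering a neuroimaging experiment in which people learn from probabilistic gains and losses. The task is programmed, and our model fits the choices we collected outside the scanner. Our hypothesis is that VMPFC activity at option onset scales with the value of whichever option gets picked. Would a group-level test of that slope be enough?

Chosen value and confidence rise together during learning, and VMPFC activity correlates with each. A positive slope could thus appear even if the region followed only how sure people felt.

Register a confidence judgement on every trial, placed after the choice and ahead of the outcome. Participants should state the chance that they selected the better option, between 50% and 100%.

Make your primary analysis a single GLM in which that rating and chosen value both modulate option onset, pooled across conditions. Switch serial orthogonalisation off so that neither gets priority. Convert each to z = (x − mean)/SD within participant and run, which lets you compare slopes. Avoid standardising gains and losses separately, as that discards a difference VMPFC appears to track. Specify an independent mask, a one-sample test of each slope and a paired t-test between them.

Commit to claiming value coding beyond confidence only if its slope survives. Check the predictors' correlation and your model's learning curves before interpreting a null. Whether VMPFC carries one signal or both remains unsettled.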